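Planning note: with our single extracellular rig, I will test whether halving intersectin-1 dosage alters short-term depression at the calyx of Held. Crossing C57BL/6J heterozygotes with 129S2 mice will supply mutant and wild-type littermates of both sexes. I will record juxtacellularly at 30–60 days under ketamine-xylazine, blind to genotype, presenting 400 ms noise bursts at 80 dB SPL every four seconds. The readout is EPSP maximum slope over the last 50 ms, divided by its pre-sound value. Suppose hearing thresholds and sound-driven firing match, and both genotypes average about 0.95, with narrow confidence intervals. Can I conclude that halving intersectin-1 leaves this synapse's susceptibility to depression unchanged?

Let's start with what else could separate our two groups. They are F1 littermates, so their backgrounds are essentially matched, and the recessive early hearing loss of C57BL/6J is little concern in young hybrids. We record blind under the same anaesthetic, and matching thresholds and evoked firing mean that both synapses receive similar drive during the noise. Normalizing within each cell removes differences in electrode contact.

Now we look at the denominator. The calyx is not at rest before the sound, because it fires spontaneously, often at tens of hertz. Our pre-sound EPSP therefore already includes whatever depression that activity maintains. If halving intersectin-1 slows vesicle replenishment or release-site clearance, it can lower this reference as well as the response during sound. As an illustration, a wild-type synapse going from 80% to 76% of its rested strength and a mutant going from 60% to 57% both give 0.95. Even identical spontaneous rates would not exclude this, since the same activity could depress the mutant more. Longer gaps between bursts would not stop spontaneous firing, and raw juxtacellular slopes depend too much on the seal to recover the missing scale.

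We also have only a 5% decline in the controls. Narrow intervals show that we have measured this small additional depression precisely, but they say nothing about how much was already present. Matching ratios argue against a large extra failure under sound, while leaving a difference in tonic depression open.

So we cannot conclude that susceptibility is unchanged, because there is a real risk that our normalization divides out the effect. We can report that these bursts cause similarly little further depression relative to ongoing activity. For the broader claim we need a rested reference, so we should use the same rig to record trains evoked by midline stimulation of the afferent axons after silencing cochlear input, normalizing to the first EPSP after a long pause and spanning spontaneous to sound-driven rates.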